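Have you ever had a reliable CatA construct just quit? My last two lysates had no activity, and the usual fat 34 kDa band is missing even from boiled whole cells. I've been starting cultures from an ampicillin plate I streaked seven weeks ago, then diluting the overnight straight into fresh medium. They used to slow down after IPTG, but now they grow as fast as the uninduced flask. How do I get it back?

Your cultures have most likely been taken over by cells that lost the plasmid. Old ampicillin plates select poorly, and beta-lactamase carried over with the overnight quickly destroys the drug in fresh medium. That explains both the missing band and the lack of slowdown after IPTG.

Retransform your expression strain with an original, verified plasmid prep. Grow a fresh colony for a few hours with 100 µg/mL carbenicillin (or fresh ampicillin) and 0.5% glucose to limit leaky expression. Spin down the starter, resuspend it in fresh medium and dilute 1:100 with antibiotic but no glucose. Induce as usual at an OD600 of about 0.6. Try three colonies at small scale first, comparing whole cells before and after induction on a gel.

There are two other candidates. The cells may have kept the plasmid but mutated to stop expressing, which is common in T7 strains and is also cured by retransforming. Or your IPTG may be bad, so make a fresh stock and split one test culture between old and new.

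To find out which it was, plate equal dilutions of a failing culture on fresh agar with and without ampicillin. Far fewer colonies on ampicillin means plasmid loss. Similar counts point to a mutant, provided the old IPTG works on the new transformants.

If you have no original DNA, streak your earliest glycerol stock, since plasmid recovered from the failing cells may be mutated. If fresh transformants also fail with new IPTG, sequence the plasmid and try another batch of competent cells, checking that they are a DE3 strain if you use a T7 promoter.

Once the band is back, freeze glycerol stocks at -80 °C from a young, uninduced culture, and use plates for no more than a week or two.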